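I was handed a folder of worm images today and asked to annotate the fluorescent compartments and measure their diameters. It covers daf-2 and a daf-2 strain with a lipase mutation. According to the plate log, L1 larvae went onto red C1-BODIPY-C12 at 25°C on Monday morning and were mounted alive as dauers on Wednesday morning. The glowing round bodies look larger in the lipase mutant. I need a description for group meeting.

My first thought is "enlarged gut granules", but that comes from late non-dauer larvae, where granules outshine droplets. Monday to Wednesday is about 48 hours, which makes these day 0 daf-2 dauers. Here I should expect mostly lipid droplets, so I will keep the bright bodies in my masks.

I still need to test that in our hands. I will request glo-4 versions of both strains to remove gut granules, then repeat the dye feeding, timing and microscope settings. An unchanged pattern would mean granules add little. Losing the bodies would point to granules, and I would switch to fixed staining for droplet diameters.

Persistence only argues against granules, so I also want fixed BODIPY to reproduce the pattern and the size difference. I must check that both strains were collected together, since droplet size peaks at around 32 hours.

For now my slide will say "predominantly lipid droplets, labelled by fed C1-BODIPY-C12, dauer day 0, validation pending". The mutant comparison is qualitative, so I will give no percentage.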